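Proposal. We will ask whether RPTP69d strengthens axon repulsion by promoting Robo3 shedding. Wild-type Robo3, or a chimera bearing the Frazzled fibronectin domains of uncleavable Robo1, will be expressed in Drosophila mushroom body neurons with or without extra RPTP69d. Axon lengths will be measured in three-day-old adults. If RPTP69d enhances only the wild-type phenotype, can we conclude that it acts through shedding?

Review. The argument treats one extensively altered molecule as a blank for one process. A blank that has lost other capacities makes that process appear responsible for the whole difference. Starved Zymomonas bacteria lacking ATP synthase's catalytic part pose this problem: for unknown reasons, they also make ATP poorly by other routes, which can exaggerate the synthase's share.

Your chimera would lack the ability to engage the very partner under study. In cultured cells it does not detectably bind RPTP69d or gain surface expression from it. You could therefore obtain exactly the predicted result with no involvement of shedding.

Nor does the Robo1 design make Robo3 uncleavable, since its cleavage pattern in culture is unchanged. Please begin by mapping the cut, then propose small deletions or length-preserving substitutions that spare the fibronectin domains where possible. A usable candidate should show less cleavage and ectodomain release, co-immunoprecipitate with Slit and RPTP69d, and increase its surface-to-total ratio normally with RPTP69d. No such variant is yet validated, so make the fly work conditional on finding one, and confirm its resistance to cleavage in brain tissue.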